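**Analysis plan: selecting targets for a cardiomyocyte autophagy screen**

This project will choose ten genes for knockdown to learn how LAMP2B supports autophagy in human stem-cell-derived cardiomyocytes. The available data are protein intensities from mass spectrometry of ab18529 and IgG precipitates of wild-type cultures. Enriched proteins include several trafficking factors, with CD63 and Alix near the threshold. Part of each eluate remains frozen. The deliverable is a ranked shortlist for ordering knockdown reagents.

Ranking by enrichment over IgG could spend the screen on LAMP2A's partners, including CD63 and Alix, because ab18529 can also capture that isoform. Evidence for this is limited, so we will first blot our frozen eluates with anti-LAMP2A ab18528. If they are positive, we will repeat the precipitation in exon 9A knockout cells, confirming that LAMP2B and the candidates remain in the input. We will rank only proteins retained without LAMP2A and lost without LAMP2B. Until then, hits will remain unassigned and reagent orders will wait.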